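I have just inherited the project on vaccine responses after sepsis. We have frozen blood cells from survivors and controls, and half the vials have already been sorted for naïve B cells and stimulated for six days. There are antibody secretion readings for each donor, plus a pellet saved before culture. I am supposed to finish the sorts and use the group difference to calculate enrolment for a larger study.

The natural first move is to check the post-sort plots and put the observed difference into a power calculator. But those plots only repeat the sorting markers. Memory cells readily become antibody secretors, so unequal numbers in the naïve wells could have me powering a study on cell mixture.

I cannot borrow a contamination rate, as experience varies between labs. CITE-seq gating can leave around three memory cells in every ten, yet fluorescence-sorted fractions seem mostly unmutated. With that unresolved, I need to check ours.

First, I will sequence receptors from every saved pellet. I want IgM/IgD with essentially no mutations. I will count mutations in each sequence, since isotype overlooks unswitched memory and one or two changes prove little. I will not equate reads with cells, because plasmablasts make so much immunoglobulin RNA.

If the pellets are clean, I will finish with CD19, IgD, IgM, CD27 and CD38, counting the mixed IgD− CD27− population separately and recording my definitions.

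If they are contaminated, I will try polygons on CD20 versus CD24 and then CD21 versus CD24, retaining naïve cells that are low to middling for CD20 and CD24 and intermediate for CD21. Any memory controls would be CD24+, with switched cells also CD20-low/mid and CD21-high. These gates come from computation alone, remove only about a third of the naïve gate's memory cells and discard CD21-low cells. I would pilot them in both groups to see whether I can still fill the wells.

Finally, I will compare contamination between survivors and controls, however I gate, because refinement need not break its link to illness. If it differs, I will calculate enrolment from both adjusted and unadjusted effects, and seek single-cell confirmation before calling the difference intrinsic.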